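The job is to tell how much of each fluorescent dye a mixture contains. You train a network on added-up signals from pure dyes, test it on more added-up signals, and it looks excellent. Real mixtures can then defeat it, probably because it leans on tiny spectral differences that they don't preserve.

Training and testing rested on one assumption, so their agreement said little. That can happen with any check.

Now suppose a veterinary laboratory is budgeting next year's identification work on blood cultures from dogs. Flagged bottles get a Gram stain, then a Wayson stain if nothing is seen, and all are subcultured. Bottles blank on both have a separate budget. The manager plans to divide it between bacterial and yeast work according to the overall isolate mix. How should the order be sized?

Notice that this budget covers the leftovers of two closely related tests. When tests have a common blind spot, the second removes other misses and leaves that spot's occupants behind. Gram is our training set and Wayson our reassuring test set: both assume that a drop will display the organism. Only subculture confronts them with what is really there. So the manager may buy too little for a rare but elusive group.

In adult human cultures, doubly missed isolates are about half yeasts, mainly Candida albicans, though the evidence is narrow. We can't assume that figure for dogs. Pull at least a year of records, and work out each group's miss rate after Gram and again after Wayson. Multiply the latter by that group's expected annual isolates, and order from those numbers, pooling more years if the ranking is uncertain.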